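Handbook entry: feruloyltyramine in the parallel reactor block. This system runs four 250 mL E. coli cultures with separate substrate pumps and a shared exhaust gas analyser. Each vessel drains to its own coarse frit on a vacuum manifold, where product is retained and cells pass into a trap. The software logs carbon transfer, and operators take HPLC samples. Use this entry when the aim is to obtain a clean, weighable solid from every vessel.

1. Start every vessel without seed crystals. Pure or crude seeds suppress the supersaturation spike, as crystallization practice predicts, but can clog the frit. They neither prevent the respiration dip nor increase titer.
2. After expression in defined salts medium at pH 7, feed ferulic acid at about 5 mM/h with 10% excess tyramine, at 22–28 °C and OD600 50–75. Faster feeding risks metabolic collapse.
3. Allow dissolved product to overshoot, because it falls once solid forms spontaneously.
4. Wait out a roughly 50% respiration drop, which normally recovers within five hours. A persistent drop with substrate accumulation indicates failing metabolism, so slow the feed early on or harvest if late.
5. Filter each vessel fresh through 16–40 µm glass, because over two days of refrigeration impairs filtration.
6. Wash with 2% HCl and dry. Check filtrate loss and mass purity, since peak area overlooks salts.

Evidence on seeding is sparse. If unseeded runs fail, compare seeded and unseeded vessels by filtration time and recovery.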